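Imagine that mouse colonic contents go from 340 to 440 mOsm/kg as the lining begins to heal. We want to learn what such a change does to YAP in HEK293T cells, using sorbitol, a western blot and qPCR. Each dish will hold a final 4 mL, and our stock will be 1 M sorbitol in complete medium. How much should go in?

Sorbitol doesn't dissociate, so 1 mM supplies about 1 mOsm/kg. Thus 440 − 340 requires 100 mM, or 0.4 mL of stock plus 3.6 mL of medium.

Going higher needn't amplify the same response. This dose lessens HeLa YAP phosphorylation through OXSR1 within 20 minutes, yet 0.4 M increases phosphorylation in HEK293T.

Laboratories' findings conflict, so verify your cells' direction at 0, 0.1, 0.2 and 0.4 M for 20 minutes, with constant density and serum, measuring phospho-S127 per total YAP and CTGF transcripts. Model the colon with 0.1 M.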